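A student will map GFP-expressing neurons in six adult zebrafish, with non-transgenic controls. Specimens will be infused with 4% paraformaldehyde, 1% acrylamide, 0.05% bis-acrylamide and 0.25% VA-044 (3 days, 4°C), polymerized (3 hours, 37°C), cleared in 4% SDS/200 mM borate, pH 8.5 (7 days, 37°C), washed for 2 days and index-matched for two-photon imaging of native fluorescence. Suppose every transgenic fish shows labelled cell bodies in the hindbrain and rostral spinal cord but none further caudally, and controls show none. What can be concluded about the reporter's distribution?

Let's imagine the map turns out to be wrong and work backwards. Non-transgenic fish tell us that the signal isn't autofluorescence, but they would look equally blank if we had lost real GFP. The error they can't reveal is therefore a missed caudal population.

Could a week in SDS erase it? A 1% gel is loose, and the thin tail will equilibrate with detergent sooner than the trunk, so some uneven loss is possible. However, three days in paraformaldehyde crosslinks GFP into the cells, and the thin tail should fix at least as well as the rest. Folded GFP is also unusually resistant to SDS at mildly alkaline pH and 37°C. The hindbrain and rostral cord show that it survived this treatment in every fish. To invent the boundary, processing would have to erase all comparably bright caudal cells while sparing their rostral neighbours, six times over. General dimming, with loss of the faintest cells, is much more plausible.

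Could we simply be failing to see into the caudal cord? Pigment, scales and vertebrae survive clearing and can shadow it. But these also overlie the rostral cord, and the muscle gets thinner towards the tail, so access should generally improve. We would expect patchy shadows rather than a consistently empty stretch, and tissue background in the stacks will show whether we reached the cord.

We can conclude that detectable reporter-expressing cell bodies lie in the hindbrain and rostral spinal cord, and that this most likely reflects a real rostral restriction of expression in these adults. That doesn't exclude very weak caudal expression or labelled axons running further back. If she needs to claim complete absence, anti-GFP staining of uncleared caudal sections would test it, but the map stands as a description of detectable native fluorescence.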